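Reaction conditions act on whatever is susceptible, regardless of what the chemist intended. The resulting molecules are easily taken for the ones being sought.

Protein chemists attach maleimide dyes to a chosen cysteine, for instance. When that amino acid is blocked by a disulfide bond, an overnight incubation puts the dye on amines elsewhere. The protein still fluoresces, and seems a success.

Plant scientists can manufacture the very substance they measure. The slight acidity of an unbuffered extract changes arogenate into phenylalanine, so plants rich in the first seem rich in the second. In each case, an innocent-looking step changes a molecule's identity.

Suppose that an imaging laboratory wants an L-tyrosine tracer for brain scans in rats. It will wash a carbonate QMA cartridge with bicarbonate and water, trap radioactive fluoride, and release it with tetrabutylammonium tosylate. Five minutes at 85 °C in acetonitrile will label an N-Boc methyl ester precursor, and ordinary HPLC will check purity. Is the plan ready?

The heating step is expected to add fluorine and nothing more, yet hot, reactive mixtures seldom respect such limits. Basic ions displaced from the cartridge resemble the extract's unnoticed acidity, and the hydrogen on the amino acid's chiral carbon is the unintended target. Probably by losing and regaining it, molecules become their mirror images, which ordinary HPLC counts as correct tracer.

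Adjusting pH rescues the plant extract, but gentler elution leaves this product close to an even mixture. Tosylate scarcely improves on hydroxide, and the bicarbonate wash makes its eluate more basic than water alone would. The laboratory should rinse with just 2 mL of water and, above all, change to N-trityl and tert-butyl protection. These bulky groups appear far more effective, probably by shielding that hydrogen. Chiral HPLC should then confirm the product before any scan.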